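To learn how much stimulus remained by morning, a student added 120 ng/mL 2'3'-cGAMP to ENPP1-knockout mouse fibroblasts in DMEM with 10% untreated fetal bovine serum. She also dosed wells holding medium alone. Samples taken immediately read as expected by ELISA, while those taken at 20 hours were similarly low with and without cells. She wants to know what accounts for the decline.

Added cGAMP can persist overnight when ENPP1-negative cells are kept in charcoal-stripped serum, which may lack hydrolyzing activity. Predicting heavy loss would then be a mistake. This serum is untreated, however, so its soluble ENPP1 makes the usual explanation, degradation by serum, appropriate.

Define recovery as final divided by initial concentration. Because cultures experience losses from both medium and cells, dividing out the medium's share gives:

Cell-dependent loss = 1 − (recovery with cells / recovery without cells).

Her similar recoveries put this near zero. She should attribute the decline to the medium.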